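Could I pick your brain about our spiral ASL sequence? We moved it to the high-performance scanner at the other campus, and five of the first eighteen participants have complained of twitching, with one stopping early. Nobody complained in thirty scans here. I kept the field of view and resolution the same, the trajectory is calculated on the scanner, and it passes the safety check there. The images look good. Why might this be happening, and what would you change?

My best bet is that the sequence is designing a faster spiral from the new scanner's higher gradient limits, causing peripheral nerve stimulation. Field of view and resolution don't fix the waveform, and passing the safety check doesn't mean nobody will feel it.

Compare readout duration, peak gradient and slew rate at both sites. A shorter readout at the new one would largely confirm it. I'd then make these changes in order:

1. Cap the spiral's slew rate and amplitude at your original scanner's values. This should restore the old readout and help match the data across sites.
2. If twitching remains, cut slew by another 15 to 20%, since a different gradient coil can stimulate more with an identical waveform. Add interleaves if the longer readout blurs the images.
3. If that doesn't help, slow the crusher, rewinder and labeling gradient ramps, which may also have sped up. Running briefly with the readout gradients off will show whether the spiral is responsible.

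Check that the reconstruction uses the updated trajectory, and ask the local physicist whether the safety check evaluates the full spiral on both axes together.

Before booking more participants, report the complaints locally and pilot the revision on a few volunteers, ideally including someone who twitched and is willing to return. Keep their hands apart and ankles uncrossed.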